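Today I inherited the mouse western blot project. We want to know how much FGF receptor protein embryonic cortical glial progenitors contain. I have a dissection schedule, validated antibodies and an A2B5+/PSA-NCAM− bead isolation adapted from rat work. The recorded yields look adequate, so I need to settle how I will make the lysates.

I should stain for βIII-tubulin first. In E15 rat dorsal telencephalon, neurons form over three-quarters of this fraction, and repeating the beads cannot help because they share its markers. Mouse may differ. If neurons are absent, I can lyse directly.

Otherwise, I'll pilot a week on fibronectin/laminin in serum-free DMEM/F12, N2-type supplements and 10 ng/mL bFGF, with two passages and floaters discarded. Neurons should drop out because they stick and survive less well. I can't assume that transfers to mouse, so I'll restain before blotting and record the lysates as culture-expanded.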